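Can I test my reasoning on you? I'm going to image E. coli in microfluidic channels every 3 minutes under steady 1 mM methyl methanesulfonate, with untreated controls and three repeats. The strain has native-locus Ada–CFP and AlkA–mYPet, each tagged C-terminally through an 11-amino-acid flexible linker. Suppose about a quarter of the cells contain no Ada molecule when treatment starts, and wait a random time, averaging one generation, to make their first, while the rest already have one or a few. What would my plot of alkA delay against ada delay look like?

Both delays trace back to the same molecule. Methylated Ada activates its own promoter and the alkA promoter, so a cell with no Ada cannot appreciably induce either gene. Once it makes its first molecule and that molecule is methylated, positive feedback raises Ada and both genes come on. The random wait is therefore shared by the two reporters within a cell.

One thing that could break this link is the tag. Ada's C-terminal domain matters for activating its own promoter, whereas the N-terminal domain can activate alkA, so a disruptive fusion could affect the two differently. The tag could also alter expression of alkB, which lies just downstream. However, the fusion would have to seriously impair activation to uncouple the delays, and a flexible linker makes that unlikely. A modest loss of Ada activity or AlkB would mainly change the speed of the response or the damage tolerance of the cells. Comparing survival in methyl methanesulfonate with the untagged parent would check this.

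The other issue is that you measure when fluorescence crosses a threshold. CFP and mYPet differ in maturation and detectability, and the promoters differ in strength and in how much Ada they need. I would roughly expect offsets of minutes to a couple of tens of minutes. These could blur the relationship among early cells, but should not erase it across waits extending to two or three generations.

Your plot should show a strong positive relationship along a line of slope near one, possibly displaced from the identity line. About three quarters of the cells should form a cluster at short delays, with some spread because they start with different numbers of molecules. The remaining quarter should extend from that cluster along the diagonal in a thinning, roughly exponential tail, averaging about one generation later for both genes. Very few cells should induce alkA early and ada much later, or the reverse.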